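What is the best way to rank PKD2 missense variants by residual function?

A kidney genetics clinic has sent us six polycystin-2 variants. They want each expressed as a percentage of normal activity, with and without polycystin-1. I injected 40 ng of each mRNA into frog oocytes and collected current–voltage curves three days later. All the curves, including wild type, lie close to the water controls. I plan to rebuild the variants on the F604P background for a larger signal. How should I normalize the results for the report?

Accepted answer: You first need a measurable wild-type current for the denominator, and the most useful change is to wait seven days. Polycystin-2 alone can produce current at that age with about 90 ng of mRNA, although the same amount shows nothing at days 3–5. Your present curves cannot separate a damaged variant from a normal one.

Hold off on the cloning. Polycystin-1 bearing an immunoglobulin kappa signal peptide roughly doubles wild-type current, yet it reduces inward current through F604P. Half of your report could therefore point the wrong way.

1. Inject 90 ng of wild type or variant per oocyte. Prepare matching groups with that polycystin-1 construct, keeping the polycystin-2 dose fixed.
2. Add three controls: water, the dominant-negative pore mutant D643K alone, and wild type mixed 1:1 with D643K.
3. Culture plenty of spares for a week. ND96 with antibiotic at 16–18 °C is a conventional choice.
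4. On day 7, bathe the cells in buffered 100 mM NaCl with no calcium added. From −50 mV, step for 400 ms to voltages between −100 and +100 mV in 20 mV increments, and take the final current of each step.
5. Verify that D643K suppresses wild-type current without changing background by itself. Otherwise, you may be normalizing to leak.
6. At a fixed voltage within each batch, calculate percent activity = 100 × (I_variant − I_water)/(I_WT − I_water), using group means. Repeat for the polycystin-1 groups against their own wild-type reference.
7. Stain an extracellular tag on unpermeabilized cells to see whether weak variants reach the surface.

The schedule rests on a single laboratory's experience with continuously shaken oocytes. Before running the panel, test 30, 60, 90 and 120 ng of wild type on days 5 and 7, and choose a condition with clear current and healthy cells. Tell the clinic that overexpression in oocytes does not establish function in kidney cilia.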